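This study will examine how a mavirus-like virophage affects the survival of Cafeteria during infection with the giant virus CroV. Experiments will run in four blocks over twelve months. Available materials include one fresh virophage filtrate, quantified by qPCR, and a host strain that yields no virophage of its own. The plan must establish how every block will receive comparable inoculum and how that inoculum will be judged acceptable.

The virophage will first be integrated into the host, without CroV, so that every block can start from frozen cells of one carrier clone. Frozen filtrate reportedly loses infectivity, which could be mistaken for a lack of biological effect.

Cultures will receive graded doses of material filtered twice at 0.22 µm. After a week of passaging, washed cells will undergo polymerase B qPCR. Copies per genome will equal 2^(−ΔΔCt), where ΔΔCt is the sample's polymerase B Ct minus its host reference Ct, less the same difference for a one-copy calibrator. Cultures scoring 0.1–0.3 will be cloned at 0.3 cells per well, and carriers and unmodified host will be cryopreserved.

For each block, thawed carriers will be expanded and induced with CroV at a multiplicity of 0.01–0.1. The twice-filtered product will be amplified once in unmodified host, using multiplicities of at most 0.01 for virophage and 0.1 for CroV.

Acceptance will require recovery in replicate inductions, no virophage from CroV-infected unmodified host, CroV-dependent multiplication, and confirmation by sequencing. Because long-term recovery is undocumented, these checks will precede every block.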